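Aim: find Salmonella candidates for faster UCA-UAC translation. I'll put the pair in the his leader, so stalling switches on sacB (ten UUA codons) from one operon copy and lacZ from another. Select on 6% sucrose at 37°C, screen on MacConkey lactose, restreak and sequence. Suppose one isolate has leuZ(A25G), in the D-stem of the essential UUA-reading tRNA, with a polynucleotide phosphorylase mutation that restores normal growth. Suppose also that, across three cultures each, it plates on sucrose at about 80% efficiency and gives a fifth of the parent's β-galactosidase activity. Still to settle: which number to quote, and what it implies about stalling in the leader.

Let's compare the readouts. Sucrose survival saturates once SacB falls below a toxic threshold, so 80% plating cannot tell us how far expression dropped. β-galactosidase gives us a graded measure.

Could poor UUA reading lower both reporters directly? We have ten UUAs in roughly 470 sacB codons, and lacZ has several too. Adding even a second at each would barely matter to steady output, provided ribosomes finish. To lose 80% of the product over five to ten UUAs, we would need roughly 15–30% failure per codon. An ordinary Salmonella gene has around four, so much of the proteome would lose half its output or more. That fits poorly with normal growth.

Could the polynucleotide phosphorylase mutation alter reporter RNA levels instead? It might, but impaired decay would tend to raise them, and a fivefold fall is less likely.

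We should quote the fivefold reduction in β-galactosidase, with 80% plating as confirmation of the selected phenotype. The likeliest reading is less stalling in the leader and hence more attenuation, making this double mutant a reasonable candidate. It does not mean fivefold faster translation, because attenuation responds nonlinearly to ribosome timing. Testing a leader without UCA-UAC and an attenuator-deleted fusion would establish whether the effect is specific to the pair.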